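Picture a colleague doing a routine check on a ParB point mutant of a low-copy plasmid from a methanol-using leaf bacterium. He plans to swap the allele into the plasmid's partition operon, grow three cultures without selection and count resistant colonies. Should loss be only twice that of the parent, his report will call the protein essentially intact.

That result would establish plasmid stability but leave protein function open. In E. coli mini-F, weak ATPase-stimulating SopB variants look almost normal at their own locus, yet lose the plasmid hundreds of times faster when supplied separately at elevated levels.

His system may differ, so he should try separate parAB supply to a centromere-only plasmid, looking for full wild-type stability and a widened gap for a known weak allele. Failing either, he should measure protein and adjust expression. With both satisfied, he should grade his mutant there and report both rates.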